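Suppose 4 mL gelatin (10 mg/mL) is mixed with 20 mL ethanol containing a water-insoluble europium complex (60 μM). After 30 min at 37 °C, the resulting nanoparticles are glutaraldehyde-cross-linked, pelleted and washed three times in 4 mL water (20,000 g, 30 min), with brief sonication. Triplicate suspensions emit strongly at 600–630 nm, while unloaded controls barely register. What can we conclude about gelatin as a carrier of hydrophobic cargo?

The unloaded controls show that the red emission comes from europium, with little contribution from cross-linked gelatin. Could it come from complex left free in the liquid? That would require substantial carryover through the washes. If each spin leaves roughly 0.1 mL behind, three 4 mL washes dilute the original liquid by tens of thousands of times, taking about 50 μM down to around a nanomolar. The complex is also soluble in the ethanol-rich mixture, so most of the uncaptured material leaves with the first supernatant, before water could precipitate it. Brief sonication is unlikely to extract much of a water-insoluble compound into water, and anything released would have been carried there by the particles in the first place.

The strong, reproducible signal therefore reflects complex that stayed with the particles. Gelatin nanoparticles can take up this hydrophobic cargo during ethanol desolvation, retain it through cross-linking and washing, and carry it in water with its luminescence intact.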